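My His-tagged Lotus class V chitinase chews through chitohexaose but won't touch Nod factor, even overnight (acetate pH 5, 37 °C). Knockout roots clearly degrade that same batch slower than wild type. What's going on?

My best bet is a false negative from your prep or assay conditions, especially given the knockout. A class V chitinase can cleave chitin oligomers and look inactive on Nod factor at pH 5, yet cleave it when prepared differently and assayed at pH 7. This may not hold for yours, and it's unclear which step matters, so change them together.

Extract cold, well away from the tagged protein's pI (pH 7.5 for a pI near 9). Immediately mix the eluate with an equal volume of glycerol and adjust to pH 7. Use it fresh, diluting out the imidazole rather than dialysing. Assay overnight at 37 °C in 25 mM potassium phosphate, pH 7, with 10 µg/mL BSA, alongside an empty-vector prep. Look for acylated products by HPLC or LC-MS, since small substrate losses are easy to miss.

If that fails, the possibilities worth separating are these:

- The substrate isn't available. Nod factors aggregate and stick to plastic, so dissolve yours in a little DMSO and dilute to about 5 to 20 µM, with 1% DMSO final.
- The enzyme dies before a slow reaction shows. Chitohexaose may be gone in minutes, hiding instability at 37 °C. Try 25 °C at pH 5, 6 and 7, with 0.1 mg/mL BSA.
- The recombinant protein lacks something the plant supplies, such as processing or a partner. Remove the tag or express it in Nicotiana benthamiana.
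- This acylated, decorated substrate doesn't fit (unlikely for Lotus CHIT5 with M. loti Nod factor). The knockout effect would then be indirect, through altered expression of another hydrolase or a background mutation. Check a second allele, and complement with the wild-type gene and a catalytic glutamate mutant.

To separate them, incubate Nod factor at 25 °C with your enzyme, wild-type root exudate, knockout exudate, and knockout exudate plus enzyme. Pretreat the seedlings with Nod factor to induce activity, include a buffer control, and sample at 0, 2 and 18 hours. Use intact roots if the exudate is weak.

If the enzyme now works alone, it was the conditions. If it only boosts knockout exudate, it needs a root factor or prior modification of the substrate. If it adds nothing, test plant-made protein against an empty-vector prep before concluding that the effect is indirect.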